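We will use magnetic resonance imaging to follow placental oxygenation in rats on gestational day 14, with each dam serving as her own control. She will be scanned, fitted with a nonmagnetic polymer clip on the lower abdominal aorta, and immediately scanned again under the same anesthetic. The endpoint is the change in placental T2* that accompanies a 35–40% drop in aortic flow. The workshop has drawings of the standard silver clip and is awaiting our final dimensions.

Copying the standard 0.20–0.23 mm opening would be the usual choice, but it would remove upward of four fifths of aortic flow at placement. The familiar 40% figure does not describe that moment, and our scans allow no time for longer-term compensation.

We will therefore request a 0.43 mm gap, with 0.38 and 0.48 mm alternatives. Support for this size is old and limited, so the polymer design will be calibrated outside the scanner.

Pilot dams will carry a transit-time probe distal to the clip site, between the renal arteries and the iliac bifurcation. Under constant anesthesia, flow will be averaged for ten minutes before placement and five minutes afterward. Each dam's percentage reduction is 100 × (1 − flow after / flow before). Because the response is nonlinear, we will enlarge the gap slightly for reductions above 40% and tighten it slightly for those below 35%. Any change in clip design or dam size will require recalibration.

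Paired T2* differences will then be analyzed by dam and reported with the calibrated reduction.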